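In endothelial cells freshly isolated from mouse aorta, targeted single-cell RT-PCR detects the smooth muscle marker Myh11 throughout the population, at levels far below those in smooth muscle. These cells express the endothelial genes Cdh5, Gpr116 and Eltd1, while the aortic smooth muscle genes Lgr6 and Mrgprf are low or absent. The usual rule of rejecting any cell with another lineage's marker would therefore discard the whole target population.

The source of this Myh11 is unknown. It could be endothelial transcription or material carried over from smooth muscle during digestion. Low Myh11 alone therefore demonstrates neither two cells captured together nor a change of cell identity.

Strict Myh11 exclusion remains right for mouse lung, brain and skeletal muscle endothelium, where about four in five sorted cells carry only their own lineage marker. Excluding Cdh5-positive cells from sorted aortic smooth muscle also works. Whether widespread low Myh11 occurs in other arteries, in rat or human aorta, or with single-cell sequencing isn't established.

For aortic endothelium and those untested cases, check before filtering.

1. Include smooth muscle cells from the same digest as a reference. For RT-PCR, use intron-spanning primers to avoid amplifying genomic DNA.

2. Keep visually confirmed single cells expressing the reference genes Gapdh and Hprt. Sorting leaves contaminants, so still exclude cells with unrelated markers such as the leukocyte gene Ptprc.

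3. Plot Myh11 in Cdh5-positive cells beside the reference cells. For RT-PCR, use the threshold cycle (Ct), where higher values mean less transcript.

If most candidates lack Myh11, keep strict exclusion. If their levels overlap those of smooth muscle, flag the overlapping cells as ambiguous. If most are weakly positive and clearly separated from smooth muscle, filtering by level is a workable approach, though it does not remove any carried-over RNA.

No numerical cutoff is established. First try the midpoint between the two populations' median Ct values, provided it falls in a clear gap. Shift it by one or two cycles to see whether your conclusions hold, and report any that change as cutoff-dependent.

Keep Cdh5-positive cells whose Myh11 is undetected or whose Myh11 Ct exceeds the cutoff, and exclude cells strongly expressing both lineages' genes.

To confirm identity, choose further smooth muscle genes that your reference cells actually express. Lgr6 and Mrgprf suit healthy mouse aorta, but Lgr6 is lower in atherosclerosis and in some other vessels. If the retained population expresses Gpr116 and Eltd1 while your chosen genes are low or absent, analyze it as endothelium. Otherwise, set it aside as ambiguous.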